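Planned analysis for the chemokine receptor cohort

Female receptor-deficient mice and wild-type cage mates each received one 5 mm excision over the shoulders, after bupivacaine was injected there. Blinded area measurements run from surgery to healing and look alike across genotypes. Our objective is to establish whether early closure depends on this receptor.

Bupivacaine at the excision site prevents us from declaring the receptor unnecessary. Even when given to both groups, it can slow closure for days and abolish a true difference while leaving healing dates unchanged. We will withhold that conclusion and rerun both genotypes, randomised concurrently to drug or saline, with veterinarian-agreed alternative analgesia throughout. We will compare genotype gaps between treatments using each mouse's area under the fraction-open curve for days 0–5. Since reports conflict, we will check for masking directly, looking for slower wild types and a smaller gap under bupivacaine.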